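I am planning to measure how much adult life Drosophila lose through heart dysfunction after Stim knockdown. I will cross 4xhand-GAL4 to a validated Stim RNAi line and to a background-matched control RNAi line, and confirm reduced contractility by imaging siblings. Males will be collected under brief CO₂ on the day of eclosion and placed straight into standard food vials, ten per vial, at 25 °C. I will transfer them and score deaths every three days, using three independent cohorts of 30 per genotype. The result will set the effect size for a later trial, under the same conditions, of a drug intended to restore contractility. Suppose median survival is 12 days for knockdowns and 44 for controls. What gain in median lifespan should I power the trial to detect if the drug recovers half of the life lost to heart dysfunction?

Half of the 32-day gap is 16 days, which would take the median from 12 to 28. That is your effect size only if the whole gap comes from the heart. Scoring every three days blurs each median by a day or two, and ninety males per genotype are ample for a difference this large. The matched background makes unrelated genetic differences a small concern, and brief CO₂ is unlikely to cost a month of life.

Your imaging will establish that the hearts are weak, but it cannot say why the flies die. Flies deliver oxygen through tracheae and can tolerate considerable cardiac impairment, so losing nearly three quarters of adult life makes me ask where else the driver acts. The hand enhancer is also active in pericardial nephrocytes and in the wing hearts, the small thoracic pumps that clear cells and fluid from newly expanded wings. Those pumps are muscles too, and could well need Stim.

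If they fail, the wings can remain blistered, fluid-filled or badly held. Your males go straight onto moist food just as their wings should be maturing, and a fly weighing under a milligram is easily pinned by a wet wing. With three days between inspections, one that stuck and died would look much like one that died and then stuck. A drug given to adults could restore the heartbeat without repairing those wings.

Suppose knockdowns protected from sticking lived 36 days while controls still lived 44. At most eight days would then be attributable to the heart, and half would be four. A trial sized for 16 days could need roughly sixteen times as many flies, and continuing accidental deaths would obscure even that gain.

I cannot tell how large this contribution is, so I would not power for 16 days yet. First repeat the comparison with wings clipped at collection in both genotypes, and use that handling in the trial. Take half the remaining gap as your target, treating it as optimistic because nephrocyte effects may remain.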